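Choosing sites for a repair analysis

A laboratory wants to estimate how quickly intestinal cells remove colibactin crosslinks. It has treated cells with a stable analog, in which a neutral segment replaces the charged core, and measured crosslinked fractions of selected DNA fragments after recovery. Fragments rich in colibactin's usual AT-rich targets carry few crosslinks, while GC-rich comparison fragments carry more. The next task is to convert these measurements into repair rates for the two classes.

The analog lacks a group involved in choosing where damage forms, so the starting distribution cannot be borrowed from colibactin. That group probably promotes AT-rich binding and obstructs binding near guanine amino groups. Its removal can invert the preference. Apparently well-repaired fragments may scarcely have been crosslinked at all.

Measure each fragment immediately after treatment. Define F as crosslinked intensity over crosslinked plus uncrosslinked intensity, and follow F(t)/F(0) once new crosslinking has stopped. Do not fit a rate where F(0) is near background.

Before attributing those rates to colibactin lesions, compare both agents on single-site duplexes bearing single and double GC substitutions at central, reacting and flanking positions. Keep each agent's best substrate unsaturated. Require matching rankings, including rejected sites, and matching reacting bases after heat depurination and piperidine cleavage. Verify the added mass as well. If the agents disagree, report repair of analog lesions only.

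Support for inversion is sparse and comes from short DNA under unmatched conditions, so use a common pH and rely on your measured cellular baseline.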